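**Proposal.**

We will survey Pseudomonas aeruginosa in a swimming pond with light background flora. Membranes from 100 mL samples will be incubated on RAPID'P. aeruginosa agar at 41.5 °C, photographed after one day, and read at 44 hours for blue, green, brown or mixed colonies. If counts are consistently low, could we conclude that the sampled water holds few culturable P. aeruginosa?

**Review.** The obvious worry is that colonies will merge, but your first-day photographs cover that.

I also considered that a colour list excludes colonies without further testing. Such rules undercount when a class of real cases cannot satisfy them, as when fishing boats with silent transmitters are never logged as visiting port. In effluent, a blue-only reading misses the brown-tinged majority of true colonies and mostly picks up other organisms. That work calls for including brown and restreaking on the same agar, which sheds about a quarter of presumptives and very few true ones.

Your list already admits the class at risk, and in lower-background water a two-day reading finds over nine-tenths of true colonies and can replace restreaking. Low counts would support your conclusion for the dates and places sampled. Read at 44 ± 4 hours as proposed, and report presumptive colonies per 100 mL.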